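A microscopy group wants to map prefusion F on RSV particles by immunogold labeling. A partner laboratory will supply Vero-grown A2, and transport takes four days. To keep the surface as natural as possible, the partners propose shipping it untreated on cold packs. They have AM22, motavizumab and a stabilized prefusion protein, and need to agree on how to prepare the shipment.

**1. What would arrive under this proposal?**

The particles would carry almost no prefusion F, because it refolds irreversibly within days even when chilled. Motavizumab would still label them, but AM22 would barely bind. Fixing on arrival would be too late.

**2. What should the sender do?**

The sender should harvest around 60 hours, scrape and clarify cold without sonication, and fix immediately for 12–24 hours at room temperature. A formaldehyde series around 0.016–0.18%, with an untreated control, locates the useful window. Weaker treatment allows decay, and stronger treatment destroys binding. Dialysis into 550 mM sodium chloride, storage at −80 °C and separate verification of inactivation precede frozen shipment.

**3. How are the conditions chosen?**

Evidence for those figures is limited, so the sender titrates samples and stabilized protein by sandwich ELISA with a noncompeting capture antibody. Each detector's concentration equals the standard concentration at a linear-range absorbance times the sample's dilution factor there. The AM22-to-motavizumab ratio guides harvest timing. The best fixation lies midway through the range preserving both ratio and total F, which should be rechecked after transport.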